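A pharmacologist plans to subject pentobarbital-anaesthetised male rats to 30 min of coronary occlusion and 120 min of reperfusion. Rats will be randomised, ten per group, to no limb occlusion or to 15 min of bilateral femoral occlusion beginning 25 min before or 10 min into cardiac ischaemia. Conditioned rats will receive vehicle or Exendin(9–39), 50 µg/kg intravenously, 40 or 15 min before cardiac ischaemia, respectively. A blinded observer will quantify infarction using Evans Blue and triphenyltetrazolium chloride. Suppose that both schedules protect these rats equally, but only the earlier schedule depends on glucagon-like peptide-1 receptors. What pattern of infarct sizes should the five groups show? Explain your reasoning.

Both conditioning schedules protect equally, so both vehicle groups should have similarly reduced infarcts. Exendin(9–39) blocks GLP-1 receptors and is given 15 minutes before the earlier limb occlusion, in time to interrupt that schedule's signal. The peptide is short-lived, but any decline before the later occlusion cannot alter the prediction, because that schedule protects without these receptors.

Expressed as a percentage of the area at risk, infarcts should therefore be large in two groups: unconditioned controls and early conditioning plus Exendin(9–39). They should be smaller, and about equal, in the other three: early conditioning plus vehicle, later conditioning plus vehicle, and later conditioning plus Exendin(9–39).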